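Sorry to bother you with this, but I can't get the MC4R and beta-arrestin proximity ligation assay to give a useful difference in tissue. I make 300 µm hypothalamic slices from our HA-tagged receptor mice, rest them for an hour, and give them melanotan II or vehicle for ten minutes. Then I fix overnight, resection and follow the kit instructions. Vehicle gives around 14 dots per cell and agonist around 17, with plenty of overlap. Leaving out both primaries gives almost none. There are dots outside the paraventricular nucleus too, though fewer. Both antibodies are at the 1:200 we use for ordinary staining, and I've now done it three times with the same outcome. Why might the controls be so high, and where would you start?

My best bet is nonspecific antibody binding. Concentrations that suit ordinary staining are often too high for PLA, and omitting both primaries only tests the probes and detection reagents. Dots outside the paraventricular nucleus don't settle it, since MC4R is expressed elsewhere.

Start by running wild-type tissue, which lacks HA, beside tagged tissue with both antibodies at 1:200, 1:500, 1:1000 and 1:2000. Include each primary alone too.

- If wild-type tissue gives similar counts, the signal is background. Choose the dilution that best separates the genotypes, or change antibodies if none does. If either primary is mouse, the probe may also detect endogenous IgG, so use a mouse-on-mouse block or another host species.
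- If wild-type tissue is clean, slicing may have released endogenous agonist and recruited arrestin. Try a two-hour recovery in 1 µM SHU9119 to protect the baseline, washing it out just before vehicle or a high dose of melanotan II. This may not work for MC4R, so include slices recovered without it, and wash longer if the response is blunted.
- If the baseline falls but the response remains small, you may be missing the peak or sampling cells the drug barely reached. Compare 2, 5, 10 and 20 minutes at matched depths below the damaged surface.

I'd also shorten fixation to about two hours, and count blind with the mouse as your replicate. If slices remain noisy, inject melanotan II in vivo and perfuse 15 to 30 minutes later.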